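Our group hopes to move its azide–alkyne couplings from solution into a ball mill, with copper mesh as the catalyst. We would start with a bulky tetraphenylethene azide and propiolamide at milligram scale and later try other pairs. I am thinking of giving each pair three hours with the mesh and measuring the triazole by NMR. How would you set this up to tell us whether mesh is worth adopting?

Put 1.0 equivalent of sodium ascorbate in the jar and mill for six to eight hours before you assess the mesh. Your first pair gives only about a tenth of the theoretical yield after three hours over mesh alone, enough to put you off a good catalyst. Ascorbate raises that roughly threefold, and going on to eight hours with it more than doubles the result. If it works by drawing Cu(I) out of surface oxides and keeping it reduced, that would explain why even metallic copper benefits.

Before loading anything, establish that the azide is stable to heat and impact. Purify away residual sodium azide, which gives explosive compounds with copper or dichloromethane.

Rinse the mesh in 1 M HCl, water and acetone, let it dry, and snip it into 5 mm squares. Weigh out eight times the mass of the alkyne, or 80 mg for 10 mg.

Charge a 1.5 mL steel jar with the mesh, five 3 mm balls, 0.025 mmol of alkyne, 1.5 equivalents of azide, 5.0 mg of sodium ascorbate and 25 µL of dichloromethane. Run it at 30 Hz, using the full eight hours when yield is the priority. Extract the contents and quantify the triazole by NMR against an internal standard.

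Treat this recipe as a starting point for your later pairs and for larger batches, where the benefit might be smaller or absent. For each new pair, mill about 0.025 mmol with and without the ascorbate and measure yields at three and eight hours. Retain the additive and the extra time where each makes a clear difference, and use another copper source where both eight-hour yields remain poor.

For the tetraphenylethene pair, book the mill for eight hours and include ascorbate from the start.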